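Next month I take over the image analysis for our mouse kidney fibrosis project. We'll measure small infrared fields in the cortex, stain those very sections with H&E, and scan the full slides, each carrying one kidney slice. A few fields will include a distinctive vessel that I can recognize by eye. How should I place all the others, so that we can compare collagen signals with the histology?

I should try restricted mutual information (RMI) first, testing it on the fields with recognizable vessels, since its performance on kidney is unestablished. When small clustered infrared images are sought in whole H&E slides, plain mutual information (MI) can peak in large background areas despite a separate background class. That is reason enough for a precaution here.

I'll match pixel sizes, label background 0 from glass color and raw integrated absorbance, and cluster the remaining pixels. My score will be RMI = MI + m·log(1−α) + b·log(1 + αm/b), where b is the fraction of pixels empty in both images and m the fraction empty in only one. MI includes background, the logarithms share one base, and b = 0 makes the last term zero. This discourages tissue on glass without dictating which tissue clusters correspond.

The vessel fields get two otherwise identical runs, at α = 0 and 0.25. Should only RMI miss, I'll examine my masks. Should both miss, I'll refine the search if the true position outscores the returned one, and otherwise reconsider masks, clusters or field size. If RMI finds them, I'll use it for the rest.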